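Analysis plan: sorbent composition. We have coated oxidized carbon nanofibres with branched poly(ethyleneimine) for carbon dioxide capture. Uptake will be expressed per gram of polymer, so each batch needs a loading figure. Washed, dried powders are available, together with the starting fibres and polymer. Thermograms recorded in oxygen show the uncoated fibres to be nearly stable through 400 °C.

Determine loading from CHN nitrogen percentages measured on all three materials: polymer wt% = 100 × (N_sorbent − N_fibres)/(N_polymer − N_fibres). Require a nitrogen increase well beyond replicate scatter.

The thermograms will serve only as evidence of coating. Polyamine-coated nanotubes appear to burn with their polymer while bare ones remain intact, which can double or triple the apparent loading despite blank subtraction. Whether our fibres do likewise is uncertain. We will suspect it if their mass loss substantially exceeds the nitrogen-based loading plus the uncoated fibres' share.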